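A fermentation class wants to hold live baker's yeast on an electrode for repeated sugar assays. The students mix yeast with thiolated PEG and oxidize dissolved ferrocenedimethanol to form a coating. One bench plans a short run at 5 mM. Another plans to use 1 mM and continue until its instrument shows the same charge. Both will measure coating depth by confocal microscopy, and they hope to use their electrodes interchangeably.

**1. Why might the coatings differ despite equal charge?**

Living cells can probably reduce the mediator before it reacts with PEG. It then shuttles back to the electrode, adding charge without adding gel. If the dilute bath supplies oxidant about as fast as cells remove it, prolonging the run accomplishes almost nothing.

**2. How should the class choose a shared recipe?**

They should select concentration before duration, starting at 5 mM and +0.8 V. Holding yeast density and settling time constant, they should cover 0.5–5 mM and 10–120 s, then measure rinsed coatings containing about 0.1% fluorescent PEG. Depth and cell number are plotted against charge for each concentration. Where charge increases but depth does not, more mediator is needed. Both benches should adopt one concentration safely within the range that grows gel.

**3. Can they assume a particular minimum for yeast?**

No. The figure of about 2 mM applies to E. coli in one formulation, and diversion has not been measured directly. If yeast-sized inert beads permit gelation where yeast do not, the cells are probably interfering.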